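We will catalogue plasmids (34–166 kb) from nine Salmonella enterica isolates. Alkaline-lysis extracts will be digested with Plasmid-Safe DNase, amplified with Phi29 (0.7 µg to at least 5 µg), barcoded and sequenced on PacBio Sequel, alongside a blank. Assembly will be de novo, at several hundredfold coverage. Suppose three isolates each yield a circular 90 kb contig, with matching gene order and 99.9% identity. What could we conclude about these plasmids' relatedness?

I picture a 90 kb plasmid going through this. Alkali separates its strands, but while it remains covalently closed they stay interlinked and snap back on neutralisation. If it is nicked or sheared, it may be lost with the chromosome or digested by the DNase. That could leave gaps in the catalogue, particularly among the largest plasmids, but it doesn't alter the sequence of the survivors.

Next it spends hours being copied by Phi29, and I wonder whether the copies still represent it. The enzyme proofreads, making roughly one error per 100,000 to a million bases or fewer, while 99.9% identity means about 90 differences. To change the consensus, an error would have to dominate the reads at one position. With many starting molecules, modest amplification and several hundredfold coverage, that is very unlikely. Displaced strands can also prime on the wrong template and form chimeras, but those junctions are scattered and outvoted by correct reads. They wouldn't produce the same circle and gene order three times.

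Could one plasmid have strayed into the other samples during handling or barcode assignment? A clean blank and deep coverage in each isolate would argue against that, as would well-supported substitutions distinguishing the three. Trace carryover should give thin coverage of an identical sequence.

I would conclude that these isolates carry very closely related plasmids, variants of one backbone with a common ancestor, provided the identity spans essentially their full length. That alone doesn't establish recent transfer or an epidemiological link, since conserved Salmonella virulence plasmids of about this size are inherited within lineages, and similar conjugative plasmids circulate widely. To distinguish those histories, I would type the replicons and compare the plasmid differences with the hosts' chromosomal relationships. Near-identical plasmids in distantly related hosts would support horizontal spread.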